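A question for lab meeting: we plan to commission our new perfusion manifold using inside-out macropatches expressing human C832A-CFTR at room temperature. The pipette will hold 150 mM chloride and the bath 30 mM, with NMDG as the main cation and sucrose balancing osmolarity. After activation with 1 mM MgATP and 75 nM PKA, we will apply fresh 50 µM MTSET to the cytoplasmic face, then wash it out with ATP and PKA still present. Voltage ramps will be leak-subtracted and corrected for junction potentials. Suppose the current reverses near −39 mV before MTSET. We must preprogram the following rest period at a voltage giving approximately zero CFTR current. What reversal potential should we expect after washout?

In an inside-out patch the bath is the cytoplasmic side, so chloride is 30 mM inside and 150 mM outside. At room temperature that gives a Nernst potential near −41 mV, or slightly less negative using activities. The measured −39 mV therefore fits a highly chloride-selective current. Washout restores the same solutions, so the straightforward expectation is no shift.

For that forecast to fail in a well-run experiment, MTSET would have to leave a lasting change in which ions carry the current. C832A removes only one cysteine, and others remain available for covalent modification that would survive washing. Modification could alter gating or conductance, but scaling a chloride current, or making it rectify, does not move its zero.

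A real shift would require appreciable permeability to a second ion. MTSET adds positive charge, which should if anything favour anions, and NMDG is too bulky to be a plausible competing carrier. Sucrose is uncharged, so the low-chloride bath contains no major substitute anion whose permeability could increase. ATP is dilute and effectively impermeant. Even an altered preference among anions would thus have almost nothing to act on.

The reagent and its counterion are negligible at 50 µM and will be washed away. MTSET could inhibit PKA and reduce activity, but fresh kinase is supplied, and lower activity would again change only amplitude. The more credible source of an apparent shift is a shrinking CFTR current combined with a changing seal, since unsubtracted leak would pull the measured reversal towards zero. Nothing given suggests that will happen, and it would not alter the voltage at which CFTR itself carries no current.

I expect reversal to remain near −39 mV and would program the rest period there, making sure the command uses the same junction correction as the ramps. A small residual holding current through the seal would be compatible with zero CFTR current. I am very confident in this forecast to within two or three millivolts.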